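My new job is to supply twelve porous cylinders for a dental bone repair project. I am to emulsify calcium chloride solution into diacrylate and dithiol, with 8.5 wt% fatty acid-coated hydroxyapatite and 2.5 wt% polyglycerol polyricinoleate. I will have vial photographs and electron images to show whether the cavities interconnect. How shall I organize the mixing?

I'll reserve the surfactant, thin it with an equal mass of thiol, and shake it in with the last of three water portions. That gives a stable emulsion and modest interconnection. Premixing is tempting, but it fails to give a stable emulsion, and dosing after all the water leaves sealed cavities, though both observations are preliminary. Findings vary by lab, so I'll test all three schedules with the same dose, dilution and mixing. My cylinders will follow the easiest schedule that holds together and shows windows on fracture faces.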